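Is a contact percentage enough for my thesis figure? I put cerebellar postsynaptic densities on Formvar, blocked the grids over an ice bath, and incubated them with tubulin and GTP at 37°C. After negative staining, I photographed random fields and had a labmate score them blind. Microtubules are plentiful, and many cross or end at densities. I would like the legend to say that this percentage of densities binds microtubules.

**Best answer:** That legend would credit the densities with microtubules that may simply be stuck to the support. An ice-cold block can leave Formvar adhesive at 37°C, and blind scoring cannot remove the resulting coincidences.

Make new grids, and follow the cold block with another at assay temperature: 10% normal goat serum, 15 minutes, 37°C. Use protease inhibitor cocktail at 1:100 whenever you apply serum, and rinse before tubulin. The blocker has to be present while the film is warm, so preheating on buffer will not do the same job.

There is no known correction factor for your old percentage, and the mechanism is uncertain. See what happens on your own film by omitting densities and comparing no blocking, your original blocking, and both temperatures. You want abundant microtubules without blocking and almost none with both. Block longer at 37°C if needed.

For the figure, plot densities beside similarly sized latex beads blocked the same way. Also inspect tubulin alone for lookalike particles, starting with a counting cutoff near 200 nm, and check densities with GTP alone for damage.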